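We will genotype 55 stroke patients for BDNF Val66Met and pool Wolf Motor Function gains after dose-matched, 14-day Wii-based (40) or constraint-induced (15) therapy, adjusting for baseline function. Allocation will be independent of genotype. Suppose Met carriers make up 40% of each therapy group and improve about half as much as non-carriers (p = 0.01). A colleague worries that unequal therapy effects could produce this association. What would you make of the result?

I'll start with what would have to differ between carriers and non-carriers for therapy to masquerade as genotype. One group would need a larger share of the more effective treatment. Here the 22 carriers divide into 16 Wii and 6 constraint patients, and the 33 non-carriers into 24 and 9. Both groups are therefore about 73% Wii and 27% constraint.

Does the therapy difference really cancel? Suppose constraint therapy adds ten points of improvement. It then adds about 2.7 points to each genotype's mean and nothing to the difference between them. If it multiplies gains instead, it scales both means equally. Independent allocation alone could have left a chance imbalance in a sample this small, but the stated proportions show that it didn't. An unmodelled therapy effect would mainly add scatter, making the association harder to detect.

I also wonder whether genotype could matter under only one therapy. That is possible, and six carriers receiving constraint therapy are too few to settle it. It would limit how widely the result applies, but it would still be a real genotype association.

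The other difference I'd consider is room to improve, since patients near the top of the Wolf scale can gain little. Halving the average gain this way would take a substantial baseline imbalance. Nothing here suggests one, and the baseline adjustment addresses it.

So I'd take the result as evidence that Met carriers improve less over these 14 days, and I don't think unequal therapy effects explain it. I'd include therapy as a covariate, expecting much the same estimate and perhaps better precision. I'd report the halving with its confidence interval, as a pooled association weighted towards Wii therapy, without claiming that it is equally large under both treatments or that the variant itself is proven to be the cause.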